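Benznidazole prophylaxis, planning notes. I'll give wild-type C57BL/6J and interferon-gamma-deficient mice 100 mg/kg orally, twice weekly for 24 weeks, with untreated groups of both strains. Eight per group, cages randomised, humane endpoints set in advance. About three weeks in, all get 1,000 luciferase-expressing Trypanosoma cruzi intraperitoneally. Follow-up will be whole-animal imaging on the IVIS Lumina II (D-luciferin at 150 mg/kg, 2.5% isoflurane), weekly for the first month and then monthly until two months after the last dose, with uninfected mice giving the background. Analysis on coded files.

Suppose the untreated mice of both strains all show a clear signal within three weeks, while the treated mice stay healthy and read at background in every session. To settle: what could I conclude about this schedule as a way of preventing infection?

Benznidazole kills parasites after their own nitroreductase activates it, and it does not block cell entry. Its half-life in mice is roughly a couple of hours, so twice-weekly dosing leaves days with almost no drug, during which trypomastigotes can invade and begin replicating. Whole-animal imaging misses small or deep foci, so an infection knocked back every three or four days could read as background throughout.

The interferon-gamma-deficient mice make the final result informative, since surviving parasites should expand conspicuously during two months off drug. However, about 21 weeks of dosing follow the challenge, which could be enough to cure an established infection. Prevention and infection followed by cure would give identical images.

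I could conclude that the schedule prevents detectable infection and disease, and probably leaves no viable parasites in the deficient mice. I could not conclude that infection never occurred. For that, I'll add groups that stop dosing at challenge or shortly afterwards and watch for outgrowth, with early tissue PCR and parasite-specific CD8 T cell measurements to look for transient infection.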